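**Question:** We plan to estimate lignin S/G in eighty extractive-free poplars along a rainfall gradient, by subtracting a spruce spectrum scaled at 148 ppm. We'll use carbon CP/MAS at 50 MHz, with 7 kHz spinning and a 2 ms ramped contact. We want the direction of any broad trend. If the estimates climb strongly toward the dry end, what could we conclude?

**Best answer:** Many would worry that S and G cross-polarize unequally, but equal efficiency is reasonable at your settings.

More interesting is the reference borrowed from another class of sample, which can drag estimates toward that class. Gene-vector doses set on ordinary cells likewise overpromise delivery to cells lacking the main receptor. Softwood subtraction can halve poplar S/G and narrow its range, probably because softwood's 153 ppm shoulder takes away real S. Experience varies between labs, so anyone quoting absolute ratios should check them by constrained peak fitting and HSQC.

That error misleads when a conclusion rests on magnitudes. Yours rests on a broad trend, which subtraction preserves in poplar. Go ahead, and read a strong climb as showing that trees at drier sites tend to have higher S/G.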